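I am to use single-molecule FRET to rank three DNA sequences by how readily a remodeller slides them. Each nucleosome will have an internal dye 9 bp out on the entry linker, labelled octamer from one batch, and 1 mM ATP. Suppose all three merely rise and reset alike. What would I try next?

Variable histone preparations won't be blurring the ranking, since there is only one. But my reporter has to squeeze into the very interface I'm studying, and an attachment there becomes part of the interaction. Alexa647 greatly weakens a small inhibitor of the enzyme BACE1, possibly by changing its protein contacts.

If my dye hinders entry into the core, all three substrates could stall and slip, and I'd wrongly decide that sequence is irrelevant. Labs disagree about such obstruction, so I need to test it.

I'll compare the fraction shifted on native gels for entry-labelled, exit-labelled and unlabelled versions, with linkers matched. If only the entry-labelled ones lag, their resets may be dye-induced failures, and I'll rank using exit labels and long entry linkers. I'll also record enzyme without ATP and with a non-hydrolysable analogue. Binding can supply half the rise and just as many resets, so I'll credit only the excess to hydrolysis.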